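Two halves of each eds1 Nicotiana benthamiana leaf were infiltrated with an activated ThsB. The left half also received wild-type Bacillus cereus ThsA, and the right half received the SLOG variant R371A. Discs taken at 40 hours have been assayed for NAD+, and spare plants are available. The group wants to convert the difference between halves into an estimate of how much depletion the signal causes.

Every patch contains active ThsB, so neither enzyme's resting activity has been measured. That matters because the SLOG domain appears to inhibit the NADase, and R371A can cause lethal depletion without a producer.

Define depletion as D = 1 − (sample NAD+ / empty-vector NAD+). On the left, D = W + S, where W is wild type's resting depletion and S is the signal's contribution. On the right, D = M + R, the corresponding mutant terms. Subtraction gives S − R − (M − W). Even if sensing is abolished and R is zero, this equals S only when M equals W. An autoactive mutant shrinks the difference and can reverse its sign.

Therefore, measure M and W by expressing each enzyme alone in the spare plants, beside empty vector, at comparable protein levels. If M exceeds W, the mutant is autoactive. Reduce expression before estimating R if NAD+ is nearly exhausted. Obtain S from wild-type ThsA with active versus catalytically dead ThsB, at a dose that causes no depletion alone. The evidence is too narrow to supply a standard correction, so measure these baselines for each ortholog and host.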